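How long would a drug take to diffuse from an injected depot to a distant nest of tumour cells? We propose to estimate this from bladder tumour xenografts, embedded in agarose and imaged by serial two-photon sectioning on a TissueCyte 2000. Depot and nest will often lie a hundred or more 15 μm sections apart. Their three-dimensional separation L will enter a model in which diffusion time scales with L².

Start from the recorded coordinate in plane i, which is x = X + d_i, where X is the true position and d_i is the plane's sideways offset. The x contribution to L² becomes (ΔX + Δd)², an error of 2ΔXΔd + Δd² that passes into the predicted time.

For agarose-embedded tumours on the TissueCyte 2000, Δd stays within about 20 μm between neighbours but reaches up to a few hundred microns across the stack. Tissue cannot supply Δd, since its ΔX is also unknown.

For the slice centres of a sphere, however, ΔX = 0. So embed 90 μm fluorescent agarose beads around the tumour and match their centres between sections. Bead b leaves the residual

r = (x_bi − x_bj) − (d_i − d_j).

Independent centre uncertainties σ add in variance, so minimise Σr²/(σ_bi² + σ_bj²) with one offset fixed at zero. Do the same for y and plot both against depth.

Where all sides agree, subtract the offsets and test for residual lean in beads omitted from the fit. Verify any claimed oblique direction independently, and calculate diffusion times from the corrected coordinates.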